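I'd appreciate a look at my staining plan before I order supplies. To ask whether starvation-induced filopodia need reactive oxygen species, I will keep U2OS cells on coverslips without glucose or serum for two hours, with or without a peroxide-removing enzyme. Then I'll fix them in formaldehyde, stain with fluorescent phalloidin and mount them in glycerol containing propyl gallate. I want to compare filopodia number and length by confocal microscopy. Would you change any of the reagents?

Counts from stained coverslips record the filopodia that each cell had at the moment of fixation. Treatments given before then can change how many form, whereas a fixed cell can neither grow nor retract them.

Propyl gallate causes trouble when living, starved U2OS cells receive it. At 20 µM it increases their filopodia number, which makes a response that depends on H₂O₂ look independent of oxidants. Your cells will meet it only after formaldehyde, when it simply slows fading. Your reagents are fine, and I would proceed as follows.

1. Seed the coverslips sparsely enough to leave free cell edges. Rinse those to be starved twice with PBS, and transfer them to glucose-free DMEM supplemented with 20 mM HEPES and 5 mg/mL BSA.

2. Use catalase at 60 µg/mL as your enzyme, and incubate for two hours with and without it. Include heat-inactivated catalase as a protein control, and a glucose add-back to distinguish glucose withdrawal from serum withdrawal.

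3. Over the same two hours, keep fed coverslips with and without 0.2 mM H₂O₂. These show the baseline and the induction of filopodia by peroxide.

4. Fix every coverslip in the same way, adding solutions gently because filopodia are fragile. Permeabilize, stain with phalloidin and wash.

5. Mount all conditions in your propyl gallate and glycerol mixture. You do not need an extra set in another mountant.

6. Acquire images at matched settings, and measure number and length as separate outcomes. Your main comparison is between starved cells with and without catalase, where you should expect the enzyme to reduce filopodia strongly.

Go ahead and order the mountant you had planned to use.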